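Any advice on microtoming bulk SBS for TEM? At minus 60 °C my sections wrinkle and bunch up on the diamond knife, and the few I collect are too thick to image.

Go colder. The polybutadiene in SBS has its glass transition near minus 90 °C, so at minus 60 you're still cutting rubber, which squashes, skips a stroke and then gives a thick slice. Set the specimen and knife to minus 120 °C and let everything settle for 15 to 20 minutes. If it still compresses, try minus 140.

Trim while cold to a face about 0.1 to 0.2 mm across, with very little sticking out of the holder. Use a dry 35° cryo diamond if you have one, at its specified clearance angle, usually 6°. Start with a 100 nm feed and work down to 50 to 70 nm at about 0.2 to 0.6 mm/s. Good sections look glossy and come off on every stroke.

If they then cling to the edge or jump about, that's static, so run an ionizer and guide them away with an eyelash. Alternating thick and thin sections suggest a loose mount or drifting temperature. Bunching or scoring at one position means a dirty or damaged edge, which you can confirm by moving along the knife.

Collect the sections on a droplet of 2.3 M sucrose in a wire loop, touching them just before it freezes. They flatten as it thaws. Put them on carbon-coated grids and wash by floating on several drops of water. For contrast, stain with vapour from 2% aqueous osmium tetroxide for 30 to 60 minutes, which darkens the butadiene. It's very toxic, especially to the eyes, so use a closed container in a fume hood.

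If your chamber won't get cold enough, soak a small trimmed block in the osmium solution for a day or two. That hardens the rubber enough to cut at room temperature, but penetration is shallow, so keep the first sections. Either way, note the cutting direction, because compression shortens the domain spacing along it.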